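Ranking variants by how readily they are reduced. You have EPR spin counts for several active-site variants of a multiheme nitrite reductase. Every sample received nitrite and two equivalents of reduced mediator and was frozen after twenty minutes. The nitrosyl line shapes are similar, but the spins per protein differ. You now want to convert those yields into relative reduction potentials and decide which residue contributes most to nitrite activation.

Do not convert these yields, because they may reflect NO leakage and unfinished formation. Leakage drains the mediator, and variants can need over an hour, probably awaiting proximal ligand dissociation. Repeat each anaerobic reduction for 30 minutes, add roughly 30 equivalents of the NO donor DEANO, and freeze after another capped hour, checking that timing optically. Free NO refills emptied sites, so a two- to threefold gain shows that the protein could hold much more nitrosyl. Use that count as its attainable signal, and measure potentials separately without donor.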